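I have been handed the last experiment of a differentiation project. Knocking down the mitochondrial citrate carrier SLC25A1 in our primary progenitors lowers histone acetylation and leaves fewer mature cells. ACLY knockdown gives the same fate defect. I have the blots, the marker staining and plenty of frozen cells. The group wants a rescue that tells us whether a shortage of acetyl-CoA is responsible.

Most people would reach for ACSS2 and acetate, and so would I. But that assumes the source is irrelevant. In airway basal cells short of SLC25A1, this bypass can deepen the ciliation defect, although ACSS2 raises total acetyl-CoA. Separate pools are the likely, unproven explanation; overexpression might itself be harmful.

So I should put citrate back. I will check for the uptake transporter SLC13A5, express it if missing, compare cultures with and without citrate, and confirm that intracellular citrate rises. Partial recovery would count. I also need wild-type SLC25A1 beside transport-dead R282H, at similar protein levels.

Acetate does work in some cells, so it gets its own experiment. After checking how much our medium already contains, I will vary ACSS2 and acetate independently in control and knockdown cells, allowing for harm.

My verdict will rest on early accessibility and H3K27 acetylation at lineage genes, then mature cell counts, including a second lineage. If citrate helps and acetate fails, our ACLY result points me toward dependence on the citrate route.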